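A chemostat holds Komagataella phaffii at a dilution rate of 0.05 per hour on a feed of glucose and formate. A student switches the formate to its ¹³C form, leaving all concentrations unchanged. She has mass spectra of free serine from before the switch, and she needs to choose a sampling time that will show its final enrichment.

Most people would wait about five volume changes, and here that is right. Let a pool turn over at rate k, with enrichment E and incoming enrichment S. Then dE/dt = k(S − E), so label declines only when S falls below E.

That can happen in non-growing yeast given formate alone, probably because starvation stalls assimilation while old biomass supplies unlabelled carbon. These cells, however, grow steadily with glucose for energy, so S is sustained and E approaches a plateau. Sample at 5/0.05 = 100 hours, and confirm the plateau with a later sample.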